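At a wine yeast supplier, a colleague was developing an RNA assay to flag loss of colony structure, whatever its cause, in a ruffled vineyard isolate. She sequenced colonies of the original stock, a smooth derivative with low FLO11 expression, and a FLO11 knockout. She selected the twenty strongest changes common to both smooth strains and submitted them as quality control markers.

These markers could miss smooth colonies that still express FLO11. Removing that gene changes many transcripts, including those of its own regulators, whereas structure can disappear with little transcriptional change. Both strains used for selection were deficient in Flo11.

She should delete every CIS3 copy in the original stock and sequence two independent isolates alongside the others. This control may not transfer to wine yeast, so she must confirm smoothness and largely intact FLO11 expression. Only markers that move comparably in all smooth strains should stay. If none do, she should score plates visually.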